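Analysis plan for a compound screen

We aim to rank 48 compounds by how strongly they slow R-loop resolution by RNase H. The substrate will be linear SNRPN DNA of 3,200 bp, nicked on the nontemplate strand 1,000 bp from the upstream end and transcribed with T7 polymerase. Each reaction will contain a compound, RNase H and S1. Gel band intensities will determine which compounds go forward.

Scoring cleavage as unresolved R-loop would invert the ranking, because RNA removal opens this template to S1. Our bet is that the displaced strand folds up and resists reannealing.

We will first test nicked and unnicked substrates, with and without transcription, against buffer, either enzyme and the pair. We will then quantify the 1,000 bp fragment, which accompanies a smear, as a fraction of each lane. Reduced cutting could also reflect S1 inhibition, so a compound will advance only if it also preserves the S9.6 supershift after RNase H alone.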